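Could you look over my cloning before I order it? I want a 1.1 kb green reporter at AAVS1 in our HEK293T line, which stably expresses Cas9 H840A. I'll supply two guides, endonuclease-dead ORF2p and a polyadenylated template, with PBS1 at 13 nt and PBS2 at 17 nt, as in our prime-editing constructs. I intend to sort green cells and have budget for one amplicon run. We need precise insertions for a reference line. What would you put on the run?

Put both junctions on it, but first change the order so that both PBSs are 30 nt. Your current lengths give indels in roughly half of PBS1 reads, even from green cells, while PBS2 looks nearly perfect. At 30 nt, expect about four clean PBS1 reads in five and a similar insertion rate, of the order of 1% of cells. Going to 50 nt costs insertions, and it is not known whether extending PBS1 alone suffices.

Edit independent pools, sort them, and amplify the two junctions separately from each. Cut gel bands generously and use wide analysis windows, since faulty alleles include insertions and deletions of 40–80 bp. For each junction, divide indel-free reads by all its reads. Align the commonest faulty alleles to the entire RNA, tail included, and tally insertions and deletions separately.

Don't drop PBS2, because there is slight evidence of payload deletions beside it with the longer sites. Adopt the design if both junctions and the yield meet your needs, and confirm the payload with spanning long reads before banking the line.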